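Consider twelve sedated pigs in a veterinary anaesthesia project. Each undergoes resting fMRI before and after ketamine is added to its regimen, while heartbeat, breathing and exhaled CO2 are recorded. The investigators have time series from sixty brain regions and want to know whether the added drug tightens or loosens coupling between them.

Write two regional signals as x = s₁ + g + a and y = s₂ + g + a. Here s is neural, g is global physiological noise and a is a shared, spatially structured artefact. Assume the neural terms have unit variance and correlation ρ, and the noises are independent of them and each other, with variances G and A. Then

r = (ρ + G + A)/(1 + G + A).

Suppose recordings remove g but leave a. For illustration, let the drug lower ρ from 0.4 to 0.3 while raising A from zero to 0.4. Measured r rises from 0.4 to 0.5, although neural coupling fell.

This offers one explanation for why human ketamine data can give mostly increases after tissue or physiological regression but mostly decreases after spatial independent component analysis (ICA) denoising. The reversal is not established in pigs, so the following steps test for it.

1. To estimate a, apply spatial ICA per run, verifying noise labels from maps, time courses and spectra in both states.

2. Because ICA misses g, fit its noise series simultaneously with cardiac and respiratory phases, heart rate, respiratory volume, end-tidal CO2 and 24 motion terms. High-pass both sides of the regression at 0.01 Hz.

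3. To expose each contribution, refit using motion plus physiology, motion plus white matter and cerebrospinal fluid, and motion plus ICA.

4. Every regressor also consumes a degree of freedom. Phase randomisation preserves its spectrum while destroying its timing, so randomise each ICA and physiological regressor until its absolute correlation with the original is below 0.1. Append these to the tissue model. Recovering the ICA answer points to nonspecific loss.

5. Test atanh(r_drug) − atanh(r_baseline) across pigs for each model, correcting the false discovery rate. Tabulate signs and overlap, and compare with network dual regression.

6. Since estimates of a may contain s, no model is certainly right. Treat shared BOLD changes as robust and others as pipeline-dependent. Prefer ICA when physiological disturbance is substantial or unknown, displaying the alternatives beside it.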